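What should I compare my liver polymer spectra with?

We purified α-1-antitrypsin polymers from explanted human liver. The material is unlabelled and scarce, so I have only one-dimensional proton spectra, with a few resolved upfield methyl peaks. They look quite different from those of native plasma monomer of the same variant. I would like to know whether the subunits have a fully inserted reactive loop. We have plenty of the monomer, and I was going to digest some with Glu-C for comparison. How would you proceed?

Best answer: Cleave the monomer at P1–P1′ with chymotrypsin, because that gives a full-length strand in sheet A. Glu-C cuts at P5–P4 and leaves the strand four residues short, which moves methyl peaks around the base of the sheet by up to about 0.3 ppm. With so few resolved signals, one or two displaced reference peaks could persuade you that a fully inserted polymer has a different conformation.

1. Start from monomer that matches the liver material in glycosylation as well as variant. Plasma and liver glycans can differ.
2. Try a small digest first, since enzyme activity varies. Much of the antitrypsin will be lost as covalent complex, so scale up generously.
3. Combine bovine chymotrypsin and antitrypsin at a molar ratio of about 1:1.5, and leave them overnight at 37 °C.
4. Stop the reaction with an inhibitor cocktail that covers serine proteases.
5. Separate the products by anion exchange in 20 mM Tris, pH 8.0, using a 0–1 M NaCl gradient. Keep cleaved fractions that show neither complex nor intact monomer on SDS-PAGE. Mass spectrometry can verify the cut.
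6. Record reference and polymer in the same buffer at the same temperature. Working at 328 K sharpens polymer signals.

Concentrate on valines 145, 173, 311 and 321. If you need assignments, labelled Glu-C product is easy to make in bulk and can be assigned near 321 K without deuteration. Transfer peaks within 0.05 ppm in ¹H first, and accept bigger moves only with a structural reason.

If you can, overlay the polymer with both digests. A mismatch seen only against the Glu-C product comes from strand length.

Word your conclusion cautiously. The evidence for liver polymers rests on few peaks and is thinner than that for heat-induced ones. Agreement supports an inserted subunit, but tells you only indirectly how the subunits are joined.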